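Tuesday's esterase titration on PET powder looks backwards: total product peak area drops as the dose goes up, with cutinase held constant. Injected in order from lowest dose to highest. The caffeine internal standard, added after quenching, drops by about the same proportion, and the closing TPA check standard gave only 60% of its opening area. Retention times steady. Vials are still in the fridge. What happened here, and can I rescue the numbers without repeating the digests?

This looks like the HPLC losing response during the sequence, and you can very likely rescue the numbers. Caffeine went in after quenching and the TPA check standard never saw enzyme, so the esterase cannot explain their decline. Because you injected in dose order, the drift looked like a dose effect.

Divide each product area by the caffeine area in the same injection and replot. Since both fell by about the same proportion, expect a roughly flat curve. If your standards contain caffeine, quantify from their area ratios, and check that the opening and closing ratios agree within about 5%. Treat these results as provisional, since a 40% loss is a large correction.

With steady retention times, my best bet is that the autosampler delivered progressively less sample, through air in the metering syringe, a partly blocked needle or a leaking seal. Purge the injector, clean the needle and seat, and inspect for leaks. Then inject a fresh standard five or six times, looking for the original area and an RSD below about 2%. If areas stay low, check lamp energy and flush the flow cell. If you use MS detection, suspect source fouling first.

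Once the response is stable, reinject the saved samples for your final numbers. Bring them to room temperature and mix well, since TPA can precipitate in cold, acidic solutions. Make sure it has redissolved before spinning out any PET fines, which could have blocked the needle. Use fresh calibration standards, randomize the order, and include a check standard every six to eight injections. Do this soon, as MHET and BHET can slowly hydrolyze. You would only need new digests if the stored samples have changed, which shifted product to caffeine ratios would reveal.

Look at TPA, MHET and BHET separately as well as their molar sum. The esterase may be converting intermediates to TPA while the cutinase limits total release, so a flat total could be a real result.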